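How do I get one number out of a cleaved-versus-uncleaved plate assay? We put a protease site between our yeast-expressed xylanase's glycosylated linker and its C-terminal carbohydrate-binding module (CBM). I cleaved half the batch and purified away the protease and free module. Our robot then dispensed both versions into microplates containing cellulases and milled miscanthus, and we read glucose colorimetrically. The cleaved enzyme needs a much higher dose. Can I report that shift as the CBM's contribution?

Curves like yours arise when a cut removes the module but leaves the linker on the catalytic domain, whether a protease or a stop codon does the job. The shift combines losing the CBM with carrying a free glycosylated tail. That tail can make the enzyme worse on biomass than the domain alone, exaggerating the benefit by a factor of several. You need a third protein to tell.

1. Produce the uncleaved enzyme, the cleaved form and a linker-free catalytic domain from the same yeast host.
2. Locate the domain's final helix in a homologous structure or model. End the new construct a few residues after it, ahead of the Ser/Thr-rich region. Trimming too closely may destabilize the fold.
3. Determine all three melting temperatures and incubate well below the lowest. Lengthen the new construct if it is unstable in your assay.
4. Measure activity per mole on isolated xylan and on miscanthus. A tailed enzyme can be stable and excellent on xylan yet poor on biomass, so have the robot dispense by moles rather than activity units.
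5. Dilute each protein across at least a hundredfold range in constant cellulase, with closely spaced low doses. Interpolate the dose D reaching the same glucose at the same time. Use several targets and estimate uncertainty, since small yield differences become large dose ratios near a plateau.
6. Calculate D(linker-free)/D(uncleaved), the net benefit of the CBM with its linker, and D(cleaved)/D(linker-free), the tail's effect. Your present shift is their product. If the tail ratio is near one, your controls agree. If it is clearly higher, headline the net benefit and give both.

Neither comparison isolates the CBM perfectly, because a tethered linker may behave differently from a free one. Labs also disagree about the penalty, and some linkers may be neutral or helpful. Check yours at the solids loading you care about, as CBM benefits can shrink in thick slurries.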